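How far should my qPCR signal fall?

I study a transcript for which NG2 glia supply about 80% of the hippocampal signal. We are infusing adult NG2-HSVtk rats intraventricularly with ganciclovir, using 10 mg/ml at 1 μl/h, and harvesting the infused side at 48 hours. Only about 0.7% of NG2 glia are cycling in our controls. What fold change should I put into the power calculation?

Start with about a fivefold decrease, because hardly any NG2 glia should remain.

Your 0.7% tells you how many are vulnerable at the outset. As those die, others enter division to replace them and meet the drug themselves. That cascade seems to reach essentially the entire population, so don't split the difference between slow turnover and total ablation. At your dose (10 × 1 × 24 = 240 μg/day), plan on losing around 85% by 24 hours and more than 99% by 48.

If expression per cell stays constant, relative signal = 0.20 + 0.80 × surviving fraction. Survival below 0.01 gives about 0.20. Guessing that half survive would give 0.60 and badly understate the effect.

Treat the remaining signal as approximate. Inflammation and extensive neuronal death can shift both your transcript and your reference genes.

Experience with this ablation is mixed between labs, so verify it in pilot brains. Count cells positive for both NG2 and Olig2, keeping the hemispheres separate, and put your own surviving fraction into the formula.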